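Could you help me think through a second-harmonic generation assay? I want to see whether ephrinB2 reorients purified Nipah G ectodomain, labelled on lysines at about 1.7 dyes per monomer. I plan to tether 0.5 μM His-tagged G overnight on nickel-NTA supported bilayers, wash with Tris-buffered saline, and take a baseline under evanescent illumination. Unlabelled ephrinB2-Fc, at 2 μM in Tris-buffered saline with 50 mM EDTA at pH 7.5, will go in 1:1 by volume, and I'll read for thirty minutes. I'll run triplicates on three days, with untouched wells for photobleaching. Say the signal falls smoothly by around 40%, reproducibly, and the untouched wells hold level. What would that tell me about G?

Second-harmonic intensity depends on the orientation of the dyes and, roughly, on the square of their number at the surface. A fall reports reorientation only if that number stays constant. The untouched wells account for bleaching and spontaneous loss, but the treated wells also receive liquid, protein and EDTA, and none of those effects cancels in the comparison.

Pipetting or nonspecific protein adsorption could disturb the bilayer or the dye. However, gentle addition of protein to a final 1 μM is unlikely to remove 40% of the signal from an intact bilayer, and mixing artefacts usually appear as abrupt steps.

The EDTA is much more serious. After mixing it will be at 25 mM, in vast excess over the surface nickel, which it binds more tightly than NTA does. This concentration is in the range used to strip nickel columns, and it should release His-tagged G over minutes. Multiple tags on an oligomer cannot hold it once the metal has gone. Released G tumbles and diffuses away, contributing essentially no coherent signal. Losing only about 23% of the protein would give a 40% fall, since 0.77 squared is about 0.6, and greater loss is quite plausible. Stripping would be smooth and reproducible, and the untouched wells would stay level.

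The result would therefore say nothing reliable about reorientation of G. Its likeliest cause is EDTA releasing G from the bilayer, with any real receptor response hidden underneath. The ephrinB2-Fc should be exchanged into the same EDTA-free Tris-buffered saline used for the baseline, then compared with additions of matched buffer and Fc alone. Adding the original EDTA buffer without receptor should reproduce the fall. A receptor-specific change that persists without EDTA, while surface fluorescence confirms that G stays attached, would support reorientation.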